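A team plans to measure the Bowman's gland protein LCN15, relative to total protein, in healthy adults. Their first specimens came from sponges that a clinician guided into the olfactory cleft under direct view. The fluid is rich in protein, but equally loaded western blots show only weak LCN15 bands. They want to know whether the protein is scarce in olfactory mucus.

**Do accurate placement and abundant protein establish that this is olfactory mucus?**

No. Olfactory mucosa is patchy and recessed, so the sponges probably absorbed mostly respiratory secretions.

**How should the team collect instead?**

With the volunteer kneeling, forehead on the floor, they should instill 1 mL of 37°C saline into one nostril, wait one minute, and catch the drainage on standing. Expect roughly tenfold more LCN15 per unit protein.

**With evidence still limited, how can they verify the improvement?**

They should divide each specimen's LCN15-to-protein ratio by that of respiratory mucus and compare these enrichments.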